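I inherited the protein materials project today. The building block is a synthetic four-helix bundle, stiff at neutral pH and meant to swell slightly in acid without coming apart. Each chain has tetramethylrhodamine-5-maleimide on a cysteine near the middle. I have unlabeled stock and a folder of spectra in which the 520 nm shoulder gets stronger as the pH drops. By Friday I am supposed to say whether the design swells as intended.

That shoulder means more stacked dyes, but I can't call it contraction. With hardly any linker, the dyes might only align once swelling frees them. That mechanism isn't established, so I'll calibrate the shoulder against known states.

For separation, I need the depolarization caused by energy hopping between dyes. I'll label at 0.07 and 0.55 dye per chain and measure anisotropy across pH. If the heavy sample climbs toward a flat sparse control, I'll report swelling, provided lifetimes stay constant across both series. Otherwise quenching could explain the climb.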